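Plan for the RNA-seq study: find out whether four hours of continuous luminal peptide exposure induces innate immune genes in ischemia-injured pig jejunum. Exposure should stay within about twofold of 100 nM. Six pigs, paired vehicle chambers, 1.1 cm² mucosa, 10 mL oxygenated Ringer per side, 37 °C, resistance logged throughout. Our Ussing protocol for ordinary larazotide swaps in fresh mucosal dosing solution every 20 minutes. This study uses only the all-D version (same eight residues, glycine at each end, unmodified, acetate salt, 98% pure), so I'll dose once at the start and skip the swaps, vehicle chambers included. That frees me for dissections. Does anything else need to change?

If innate immune genes come up in the treated chambers, the paired vehicles will account for ischemia, mounting and four hours ex vivo. Skipping swaps on both sides also keeps handling matched. You could reasonably attribute the difference to the dose, although an early pulse of peptide, or fragments accumulating afterward, could produce it just as well as continuous exposure.

A flat result would be harder to read. It could mean the peptide doesn't induce those genes, or that it disappeared early. Resistance wouldn't settle that, because injured mucosa recovers on its own and a barrier effect can outlast the compound. Either way, your interpretation depends on intact peptide staying above about 50 nM.

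Switching to D residues ordinarily gives good protection against brush-border peptidases, which is presumably why the swaps seem dispensable. But glycine has no D form. Larazotide is Gly-Gly-Val-Leu-Val-Gln-Pro-Gly, so your version starts with the same free amino group and the same Gly-Gly bond as the ordinary peptide, and also ends in an unprotected glycine. The interior should be well protected, and nearby D residues may slow trimming at the ends considerably, but the all-D label doesn't guarantee it. Losing one glycine already gives you a different molecule, whose activity you can't assume.

Each chamber holds just one nanomole against 1.1 cm² of injured mucosa, which can shed enzymes into the bath. You need a half-life of at least four hours, whereas the old schedule only had to bridge twenty minutes. The acetate is negligible at this concentration, and 98% purity tells you about the starting material without saying how long it lasts.

Before dropping the swaps, run a single-dose pilot chamber with injured jejunum under the study conditions. Sample the mucosal bath at the start and at one, two and four hours, quench immediately, and measure intact peptide by LC-MS, which will also capture any loss to surfaces. If it stays comfortably above 50 nM, dose once and go do your dissections. If it doesn't, keep the swaps in both peptide and vehicle chambers, at an interval the measured decay supports.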